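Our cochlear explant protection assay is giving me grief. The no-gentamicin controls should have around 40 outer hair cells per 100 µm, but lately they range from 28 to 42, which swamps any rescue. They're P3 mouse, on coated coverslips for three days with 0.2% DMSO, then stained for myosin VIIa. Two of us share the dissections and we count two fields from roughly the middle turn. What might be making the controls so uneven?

My best bet is dissection damage, since healthy P3 explants should keep nearly all their outer hair cells for three days. In order, I'd check:

1. Handling. Nicks and stretching leave patchy gaps. Hold only the ends, keep dissections cold and brief, and split each person's explants across treatments.
2. Sampling. Explants spread unevenly, lowering density without killing cells. Count four or five fields at fixed fractions of cochlear length, using z-stacks.
3. Culture stress. Drying or lifting causes broader loss. Standardise coating and medium volume, and omit any streptomycin, which is ototoxic.

First, sort your existing control images by dissector and date. Gaps that follow one person suggest handling, intact but widely spaced rows suggest spreading, and bad batches suggest culture. If scatter persists, pair each animal's ears and exclude damaged explants before dosing.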